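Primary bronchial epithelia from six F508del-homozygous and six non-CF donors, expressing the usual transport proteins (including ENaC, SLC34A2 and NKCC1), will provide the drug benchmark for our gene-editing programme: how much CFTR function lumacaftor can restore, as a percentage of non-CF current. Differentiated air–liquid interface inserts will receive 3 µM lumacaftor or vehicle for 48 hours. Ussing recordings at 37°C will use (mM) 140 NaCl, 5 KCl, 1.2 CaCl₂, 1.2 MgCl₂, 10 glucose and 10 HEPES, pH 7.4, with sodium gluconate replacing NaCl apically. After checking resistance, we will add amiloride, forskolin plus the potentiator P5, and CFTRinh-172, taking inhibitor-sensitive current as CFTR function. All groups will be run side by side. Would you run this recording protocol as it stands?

Let's start with the drugs. Amiloride removes ENaC current, and taking the CFTRinh-172-sensitive part excludes most of what else forskolin stimulates. Some potentiators destabilize corrected F508del during prolonged exposure, but P5 is only there for minutes. It does make this a benchmark of potentiated function, though the vehicle inserts get it too, so lumacaftor's contribution is still identifiable.

Gluconate binds calcium and creates a junction potential as well as setting the chloride gradient. Still, basolateral calcium remains to support the junctions, and a steady offset drops out of the inhibitor step. HEPES in place of bicarbonate means you're measuring chloride transport, which is a fair definition of function.

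But with HEPES as the only buffer, there's no phosphate either, and these cells express SLC34A2. That's an apical sodium–phosphate cotransporter, and your bath gives it plenty of sodium and nothing to carry with it, whereas airway surface liquid contains phosphate. Its own current should largely subtract out, so is anything lost? Well, its activity brings in sodium, charge and phosphate, which can influence membrane potential, cell pH and ATP supply. CFTR depends on phosphorylation and ATP to open, so those effects would land inside the inhibitor-sensitive current. A good resistance reading wouldn't reveal them, and although internal phosphate may cushion a short recording, it can't stand in for ongoing transport.

Would running everything side by side cancel that? Only if corrected F508del and normal CFTR respond in the same proportion. I can't assume they do. The rescued channels are few and gate poorly, so their current should follow changes in channel activity closely, while non-CF current may be limited partly by basolateral chloride entry through NKCC1. Vehicle inserts have too little CFTR to expose the difference. So the risk is that a phosphate-free bath understates the percentage restored. I don't know by how much in your cultures, but it would set the bar too low for the whole editing programme, and it's cheap to avoid.

So I wouldn't run it quite as it stands. I'd add about 1.2 mM phosphate to both baths for all groups, keeping pH at 7.4, and in the first runs record a few sister inserts, corrected and non-CF, without phosphate to see whether the percentage shifts.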